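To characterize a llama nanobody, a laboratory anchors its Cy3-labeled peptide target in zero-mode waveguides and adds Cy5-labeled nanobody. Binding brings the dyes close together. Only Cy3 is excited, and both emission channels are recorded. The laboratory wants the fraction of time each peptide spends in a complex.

Consider three things a well can contain, writing A for acceptor intensity and D for donor intensity. A free peptide gives D = D0 and little A. A bound peptide gives lower D and higher A. A free peptide beside surface-stuck nanobody gives higher A while D remains D0.

The ratio A/(A + D) rises in both of the last two cases, so thresholding it exaggerates occupancy. A useful score must vanish unless both channels respond, which suggests a product. Squaring the donor change keeps that product positive and suppresses small fluctuations relative to real drops:

**M = A × (D − D0)²**

Correct background and bleed-through first. A dark donor would also score highly, so discard blinks and bleached frames. Estimate each peptide's D0 from the median of its upper donor plateau. Since doubling brightness multiplies M by eight, give every trace its own cutoff, above baseline noise and initially one eighth to one quarter of the bound level. Occupancy is the fraction of retained frames exceeding it.

This requires a steady D0 and a distinct drop. Validation is limited, so test a nonbinding peptide with the same labeled nanobody concentration.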